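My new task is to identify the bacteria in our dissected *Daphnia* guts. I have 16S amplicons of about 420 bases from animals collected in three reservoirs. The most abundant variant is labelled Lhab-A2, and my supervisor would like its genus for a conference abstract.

I cannot write *Limnohabitans* yet, because Lhab-A2 apparently includes *Polaromonas* relatives too. Between such similar genera, the database's own alignment can group references wrongly, so adding my variant to it would repeat any error. I will pool my variant with references spanning the tribe and long sequences from cultures of every neighbouring genus, remove the gaps, and realign everything together. Then I will build trees at full length and at 420 bases. If the variant stays in one supported genus, with no contradictory probe sites, I will name it. Otherwise, the abstract says "Comamonadaceae, Lhab-A2".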